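When does a repeatable negative deserve belief? Some cancer cell lines shrug off an inhibitor of the enzyme MTAP for six days, even with tight replicates and a responding control line. By day twelve they are highly sensitive, possibly because making extra enzyme protects them only for a while.

Likewise, certain isolates of the cattle bacterium Campylobacter fetus grow well but give no sign of hydrogen sulfide at three days. They are classed as nonproducers, although two more days would expose most of them. In each case the cutoff suits the fast responders, and repeating the test merely repeats the cutoff.

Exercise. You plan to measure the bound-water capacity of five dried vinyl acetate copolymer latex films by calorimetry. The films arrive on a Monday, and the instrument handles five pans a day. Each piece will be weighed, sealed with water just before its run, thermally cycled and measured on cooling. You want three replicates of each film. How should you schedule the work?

Solution. Fifteen pans fill three days, but every piece would meet water for only a couple of hours. That contact time is the counterpart of the six-day exposure or three-day culture, and a slowly wetting film is the late responder. Its replicates could agree closely on too low a capacity.

In dried acrylic latex films, this shortcut can lose the freezing bound peak and about 15–50% of total bound water, probably because penetration is incomplete. They need about a week of immersion before loading. Vinyl acetate films may behave differently, so the schedule should test the point.

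On Monday, Tuesday and Wednesday, put one weighed piece of each film into excess deionized water. Scan each set on the same weekday of the following week, giving every piece seven days. Weigh companions daily, and report a fixed-time result for any film still gaining. During the waiting week, run some pans the quick way, and adopt that method in future only if it matches the week-soaked pieces.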